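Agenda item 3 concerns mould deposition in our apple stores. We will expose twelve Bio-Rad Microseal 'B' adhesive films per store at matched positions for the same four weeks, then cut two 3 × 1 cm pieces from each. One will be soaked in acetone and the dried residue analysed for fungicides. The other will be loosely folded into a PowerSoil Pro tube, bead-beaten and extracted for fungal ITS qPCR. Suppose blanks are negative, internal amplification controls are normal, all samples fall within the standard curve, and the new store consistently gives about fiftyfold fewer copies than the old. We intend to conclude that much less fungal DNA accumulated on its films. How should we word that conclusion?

Our measurement is the ITS copies that reach the extract, so we should ask whether anything between film and tube could create a fiftyfold gap. Negative blanks argue against contamination inflating the old store, normal amplification controls argue against inhibition suppressing the new one, and neither result is extrapolated beyond the curve. Area, position and exposure time are matched. The acetone never touches the DNA piece, so it cannot contribute.

Extraction is the step those controls don't cover. Adhesive can hold spores or beads, and a fold can shelter part of the surface, so we shouldn't assume complete recovery. But both stores use the same film, loosely folded and beaten in the same lysis solution, and a shared proportional loss cancels in the ratio. Different dust loads might alter tackiness and shift recovery somewhat. To erase our result, though, the new store's films would have to release DNA only about two percent as efficiently, consistently across positions, and nothing stated points to that.

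We might also wonder about fungicides or different fungal communities. Killing a spore doesn't ordinarily remove its DNA, and if treatment reduced growth or spore production, less DNA would still have accumulated. Species differ in ITS copy number and ease of lysis, which makes copies the right unit for the number, but is unlikely to overturn so large a difference. Our claim also stays with these films, so it needs no assumptions about viable mould, fruit rot or why the stores differ.

We can be confident in the intended conclusion and write: “Much less fungal DNA accumulated on films in the new store than in the old over the same four weeks, with about fiftyfold fewer fungal ITS copies recovered per square centimetre.”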